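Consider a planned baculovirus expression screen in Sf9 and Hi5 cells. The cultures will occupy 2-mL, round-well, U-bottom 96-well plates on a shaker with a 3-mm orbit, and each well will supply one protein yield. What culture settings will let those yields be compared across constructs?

Each yield comes from cells that sink unless shaking keeps them aloft. By Stokes' law, sinking speed scales with diameter squared at fixed density. If infection widens a cell by 25%, it therefore sinks 1.25² ≈ 1.6 times as fast. It follows that thriving, uninfected Sf9 cannot establish a speed for infected cultures.

The working speed comes from practice: 1,200 rpm supports growth and 0.5-mL expression in both lines, whereas slower shaking can let Hi5 and infected Sf9 settle. Set 1,200 rpm at seeding and maintain it after infection.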